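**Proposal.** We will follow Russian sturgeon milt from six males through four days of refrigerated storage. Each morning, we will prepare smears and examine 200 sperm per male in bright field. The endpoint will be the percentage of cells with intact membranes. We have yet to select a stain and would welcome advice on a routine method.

**Review.** Any routine stain carried over from other animals raises the question of whether it changes the property being recorded. A preparation that enlarges cells corrupts a result when that result depends on their size or outline. This happens with Russian sturgeon sperm, whose heads swell in Diff-Quik or plain eosin for unknown reasons, and it is why head and tail measurements call for Spermac.

Your endpoint, however, is whether a cell excludes dye. No dimension enters the score, and eosin-nigrosin remains suitable for assessing membrane integrity in this species.

Use that ordinary method. Mix fresh aliquots of the stored milt with eosin-nigrosin, smear and air-dry. Score white heads as intact and pink heads as damaged, and report the intact percentage for each male on each day.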